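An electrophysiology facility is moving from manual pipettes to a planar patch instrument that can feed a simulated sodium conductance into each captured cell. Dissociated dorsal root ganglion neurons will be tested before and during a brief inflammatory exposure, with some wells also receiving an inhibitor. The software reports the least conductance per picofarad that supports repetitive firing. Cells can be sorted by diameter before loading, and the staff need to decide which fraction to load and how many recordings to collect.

Let b be a cell's baseline threshold and e its threshold in mediators. The signal is Δ = b − e. Because e cannot go below zero, Δ cannot exceed b.

Mediators bring small and larger neurons to roughly the same e, so the signal depends mainly on b. Small neurons, tempting because many are nociceptors, start near that endpoint. Medium–large neurons start well above it and lose about half their threshold.

An inhibitor blocking a fraction f changes the mean shift by fΔ. For 80% power at the 5% level, each group needs n ≈ 16 × (SD/(fΔ))², where SD is the standard deviation of Δ. At equal SD, a quarter of the signal therefore requires sixteen times as many cells. Load the fraction above 30 µm, provided it carries the inhibitor's target.

Both b and e are defined at rheobase, so find rheobase afresh, from −65 mV, at each conductance in each condition. Retain e = 0 and subtract, since log(e/b) would be undefined. The size evidence is limited, so estimate Δ and SD in vehicle wells first.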